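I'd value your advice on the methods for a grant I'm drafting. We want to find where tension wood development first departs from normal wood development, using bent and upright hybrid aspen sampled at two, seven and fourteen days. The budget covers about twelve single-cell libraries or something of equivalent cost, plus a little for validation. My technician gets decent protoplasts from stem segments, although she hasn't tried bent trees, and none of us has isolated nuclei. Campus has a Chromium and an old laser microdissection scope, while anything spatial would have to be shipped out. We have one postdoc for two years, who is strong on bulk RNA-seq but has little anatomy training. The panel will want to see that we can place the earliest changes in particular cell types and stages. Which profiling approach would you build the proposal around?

I'd build it around tangential cryosectioning with bulk RNA-seq, following the AspWood approach. Serial sections from phloem through cambium to mature xylem give you developmental stage from physical position, play to your postdoc's strength and allow proper replication. Twelve single-cell libraries would give only two replicates per condition, without opposite wood. Protoplasting also induces wound responses and may lose G-layer fibers, mimicking a treatment effect.

Sample tension, opposite and upright wood at each time, using four trees per treatment. Freeze blocks immediately, cut 15 to 20 µm sections and pool them into about five zones. That makes 180 libraries, plausibly within budget with 3′ sequencing, but get quotes and confirm cryostat access. Define zones from cross sections and AspWood markers, since bending changes their widths. I'd also bank samples at six and 24 hours, because signaling begins well before day two.

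The weakness is that sections mix fibers, vessels and rays. For the panel, make the second aim to assign the earliest changes to cell types, using laser microdissection with qPCR in the first divergent zone and in situ hybridization for five to ten genes. Published poplar single-cell data can help you choose candidates. Test RNA recovery on the old scope now, and rely on in situs if it disappoints.

Recruit a wood anatomist to train the postdoc and check zone assignments. One pilot series from a bent tree, with good RNA and safranin and Astra blue staining to locate the G-layer, would make a persuasive feasibility figure. Mark the upper side before harvest.

Single-nucleus sequencing would be the better lead if you expect the response to start in a rare population and can demonstrate clean nuclei before submission. In that case, concentrate all twelve libraries on day two. Outsourced spatial profiling is best kept for follow-up, given the cost of optimizing it for wood.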